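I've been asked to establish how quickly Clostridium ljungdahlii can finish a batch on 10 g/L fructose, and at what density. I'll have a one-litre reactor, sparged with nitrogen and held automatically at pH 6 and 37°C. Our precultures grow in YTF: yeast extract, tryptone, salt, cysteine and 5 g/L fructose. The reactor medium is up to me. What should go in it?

Most people would fear a pH crash with that much sugar, but the controller covers that.

What bothers me is raising the fuel while nothing else rises with it. More cells need more of every component, and the scarcest sets the pace. I remember that Pichia yeast in diluted salts can destroy its own secreted protein despite being fed carbon, probably because its nitrogen reserve gives out. My unbudgeted reserve would be the metals in the extracts. If they ran out, I'd report a long batch and a low density as properties of the strain.

Ordinary YTF already leaves this organism iron-limited at 5 g/L, where adding 20 µM iron(II) roughly halves the batch time. Demand is about 5 µmol per gram of fructose, so I need around 50 µM, of which the extracts may supply 5. I'll start with 45 µM added, or 12.5 mg/L ferrous sulfate heptahydrate.

That is an extrapolation, and our lots may differ, so I'll follow CO₂ output in a pilot. It should climb until the fructose is gone. If it levels off earlier, I'll try more iron, then other nutrients and product inhibition, before quoting a batch time.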